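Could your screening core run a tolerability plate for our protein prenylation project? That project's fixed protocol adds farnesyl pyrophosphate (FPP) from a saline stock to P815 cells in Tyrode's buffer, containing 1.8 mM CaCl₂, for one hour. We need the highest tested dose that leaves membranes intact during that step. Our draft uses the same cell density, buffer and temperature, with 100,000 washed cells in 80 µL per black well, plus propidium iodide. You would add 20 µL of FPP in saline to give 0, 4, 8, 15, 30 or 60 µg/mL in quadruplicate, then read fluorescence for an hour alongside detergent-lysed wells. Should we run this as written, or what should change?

The dose will be chosen from wells in which propidium iodide fluorescence stays low, so the first concern is whether damaged cells could look intact. FPP can associate with calcium and adsorb to plastic, lowering its free concentration. That would complicate a measurement of intrinsic potency, but the project delivers FPP from saline into the same buffer at the same cell density, so limited availability is part of the exposure being tested. The addition lowers calcium to about 1.44 mM in every well. This remains an ordinary extracellular level and is unlikely to conceal calcium-dependent injury.

A flat trace could also reflect poor detection. However, 100,000 cells should supply ample DNA, and the detergent wells show the available signal directly. Damage developing after the hour would be missed, but it falls outside the step in question.

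Conversely, fluorescence might rise because washing, saline addition or an hour without serum injures the cells, or because these suspension cells settle during the read. The zero-dose wells share all of these effects, so comparison at matching times accounts for them. FPP has no visible chromophore to imitate the dye. If it admits propidium by any route, the membrane has lost its normal barrier, and the mechanism need not be known.

Finally, roughly twofold steps in quadruplicate are adequate because the request is for the highest tolerated dose among those tested. Even a series without any damage would answer it, provided the lysed wells respond.

Run the plate as written. Report the highest dose that, together with all lower doses, tracks the saline control within replicate scatter throughout the hour, using the detergent wells as full scale. Confidence is high that this will answer the project's membrane integrity question.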